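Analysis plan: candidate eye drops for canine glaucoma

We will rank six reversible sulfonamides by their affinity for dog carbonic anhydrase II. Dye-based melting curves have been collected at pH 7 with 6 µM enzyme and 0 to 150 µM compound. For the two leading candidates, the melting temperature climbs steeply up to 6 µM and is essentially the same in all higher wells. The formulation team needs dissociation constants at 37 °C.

Such profiles can arise when picomolar ligands saturate the enzyme and, possibly, leave too slowly to equilibrate during heating. An equilibrium model expects continued stabilization, so fitting the flat wells could understate affinity tenfold or more.

For both leaders, we will therefore force the curve through the ligand-free melting temperature, T₀, and the first saturated point. Later points will only be plotted. Extra doses between 0.5 and 2 equivalents will locate that point, and active enzyme, Pt, will be measured. With total ligand Lt, in molar and kelvin units:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

ln Ku = −{ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]}/(RTm)

Unfolding parameters ΔHu and ΔCp will be fixed, and the binding enthalpy will supply the van 't Hoff correction to 37 °C.

Because this remedy is empirical and needs validation for dog enzyme, we will repeat at pH 5, where binding weakens, using that condition's unfolding parameters. The sulfonamide and zinc-water pKa values give:

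Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Estimates will remain unconfirmed unless both intrinsic constants agree within about twofold.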